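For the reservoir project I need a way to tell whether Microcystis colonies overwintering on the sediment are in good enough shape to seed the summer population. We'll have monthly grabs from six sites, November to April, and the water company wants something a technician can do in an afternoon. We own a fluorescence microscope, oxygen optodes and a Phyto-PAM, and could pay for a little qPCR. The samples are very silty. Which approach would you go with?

I'd count intact colonies under the fluorescence microscope and back that with a simple regrowth test. Seeding depends on how many colonies are present and whether they can resume growth, and microscopy copes best with silt.

1. Take the top 2 cm from a known area at each site, keeping it cold and dark. A corer preserves this layer better than a grab.
2. Disperse 5 to 10 mL in filtered reservoir water and rinse gently over 30 to 40 µm mesh. If silt still interferes, float the colonies out with Percoll. Check the discarded fraction initially for losses.
3. Count and size colonies under green excitation, scoring the proportion with bright red fluorescence, and report these per square metre.
4. Put about 30 washed colonies into each of three tubes of BG-11 at 20 °C under 20 to 30 µmol photons/m²/s. Record floating colonies and biomass change after one and two weeks.

Six sites should fit an afternoon with practice, plus brief follow-up readings. Give March and April the most weight, and treat the result as seeding potential, since summer conditions determine bloom size.

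The Phyto-PAM is useful for tracking regrowth, but Fv/Fm alone is unreliable in cyanobacteria. Pigment and variable fluorescence may also outlast electron transport over winter, so run a rapid light curve on washed colonies before calling them photosynthetically active. Optodes only help with washed colonies, as sediment consumes oxygen. Save qPCR for mcyE if the company wants to know about toxin potential.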